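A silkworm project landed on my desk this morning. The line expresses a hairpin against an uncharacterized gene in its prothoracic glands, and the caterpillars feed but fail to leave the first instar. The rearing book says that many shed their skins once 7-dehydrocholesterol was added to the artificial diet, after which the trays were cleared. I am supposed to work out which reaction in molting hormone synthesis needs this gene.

My first thought is the conversion of cholesterol to 7-dehydrocholesterol, but one shed skin is too little to support it. If the hairpin leaves several enzymes working slowly, loading them with sterol could produce that same molt. I need to know how far the caterpillars would have gone.

I will rear fresh trays on solvent, cholesterol, 7-dehydrocholesterol and ecdysone, plus the ketodiol and ketotriol if I can get them, recording final instar and size beside normal controls. Taking the share that reaches at least third instar, I will subtract the solvent value from every treatment and express each precursor as a fraction of ecdysone.

Healthy development on cholesterol would implicate sterol delivery. Poor rescue there with full rescue on 7-dehydrocholesterol would support my first thought, and a later jump would move the last bottleneck downstream. Successively better rescue would suggest a broad deficit, which I would check in gland transcripts.

I am borrowing from limited fly evidence, so I must first confirm that dietary ecdysone can carry these silkworms through two molts.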